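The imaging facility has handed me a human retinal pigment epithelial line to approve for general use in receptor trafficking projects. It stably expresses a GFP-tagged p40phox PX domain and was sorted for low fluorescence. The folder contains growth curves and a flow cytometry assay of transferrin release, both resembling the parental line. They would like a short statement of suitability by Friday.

Users will assume these cells have a recycling compartment, and nothing in the folder tells me that. PX occupies the PI3P that early endosomes need to feed the pericentriolar Rab11a pool. The pool can vanish, much as it does when Vps34 is blocked, while transferrin departs on schedule, apparently from early endosomes. A cytometer cannot distinguish those routes. The low sort is no assurance, since modest expression can also remove central transferrin.

I shouldn't assume damage either. The probe evidence is mostly qualitative and comes from mouse fibroblasts after about two days of expression. A weak, stable epithelial line needs its own test.

I'll begin by learning what the parental cells look like, with and without an hour in 3 µM VPS34-IN1. EEA1 coming off endosomes will tell me the drug worked. If the cluster disperses and reforms around 30 minutes after washout, it depends on PI3P here. I won't substitute wortmannin, which may leave it in place.

The decisive comparison is reporter cells mixed with parental cells on one coverslip, with GFP-only and PX R57Q cells alongside. I'll feed them labelled transferrin for 45 minutes and stain sets for Rab11a, Rab5 and γ-tubulin. I need whole confocal stacks, or a cluster under the nucleus could be scored as missing.

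For each cell I'll draw a 90-degree sector towards the centrosome, half a nuclear diameter long, then a subnuclear zone and the remaining periphery. Each zone's Rab11a, minus background, gets divided by the cell total. I'll also compute 3D Manders overlap of transferrin with each Rab and graph everything against GFP intensity.

Peripheral Rab11a with transferrin in swollen Rab5 endosomes would count against the line. I'll approve only an expression range that matches the controls, noting that other cargoes remain untested. Failing that, I'll recommend parental cells with EEA1 immunostaining.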